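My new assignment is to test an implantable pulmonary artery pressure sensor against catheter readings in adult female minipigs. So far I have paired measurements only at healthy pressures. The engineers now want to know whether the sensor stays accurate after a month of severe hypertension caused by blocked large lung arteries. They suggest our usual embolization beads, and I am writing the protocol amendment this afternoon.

Beads would lodge too distally and probably undershoot. I want 15 cm strands of size 0 silk, which make lasting central plugs unaided. That means 15–30 per session, saline-flushed one by one, in weekly left, right and left treatments that avoid the right cranial lobe. Young males should reach a mean near 50 mmHg four weeks afterward, but evidence is thin and may not transfer to female minipigs. I'll pilot it with angiography, letting pressure set the dose and stopping for reduced output, hypotension or total occlusion, since overload can kill.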